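A melting test is meant to show whether a designed protein holds its shape. A small helical protein can pass easily and still bind its target weakly, possibly because its helices are folded but misplaced. Designers must therefore choose among crosslinked variants by measuring binding.

Identity markers are meant to show that stem cells have become pancreatic progenitors. Cells bearing both standard markers can nevertheless yield few insulin-making cells, possibly because they are partly patterned as intestine. Each test confirms a prerequisite and leaves the harder requirement unexamined.

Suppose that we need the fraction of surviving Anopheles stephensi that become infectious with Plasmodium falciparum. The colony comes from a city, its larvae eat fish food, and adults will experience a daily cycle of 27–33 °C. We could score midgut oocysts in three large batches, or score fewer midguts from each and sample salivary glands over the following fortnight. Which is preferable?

The first design also stops at a prerequisite, so it can be very precise while missing every later loss. Oocysts stand where the fold and the markers stood, and sporozoites in the glands are the demanding outcome. If heat interrupts the passage between them, we will overrate this mosquito as a hot-weather vector.

There is good reason for suspicion. In laboratory Anopheles gambiae, heat damage continues after oocysts establish: conversion to gland infection is nearly complete at moderate temperatures, collapses above 28 °C, and is about 14% at a constant 30 °C. That number cannot be borrowed for another species under fluctuating temperatures.

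Choose the second design. After counting oocysts, dissect 10–60 mosquitoes daily until gland prevalence is level, and divide it by oocyst prevalence. A ratio near one would justify midgut counts under this regime. A lower one should enter the estimate as its own probability, distinct from establishment and speed.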